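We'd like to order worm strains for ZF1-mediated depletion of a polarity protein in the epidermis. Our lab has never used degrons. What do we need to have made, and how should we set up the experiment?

Order a CRISPR knock-in adding ZF1 and GFP to your gene, at an end shared by all isoforms, and a single-copy epidermal driver expressing ZIF-1 with an SL2-linked red marker. Use the elt-3 or lin-26 promoter for embryos, or dpy-7 for larvae. Check the CGC for existing strains first.

Unless your protein is dispensable early, have both made in a zif-1 null background, such as the viable gk117, because endogenous ZIF-1 degrades tagged proteins in early embryonic somatic cells and could kill your line.

Confirm that the tagged homozygote is healthy, then cross in the driver, maintaining the parents separately. At 20°C, compare against tag-only and driver-only controls, checking that GFP disappears from the epidermis before your stage of interest but persists elsewhere. Check both colors in whole embryos even if you score larvae, since a promoter that looks specific later can be active elsewhere earlier.

If you need control over timing, choose an auxin-inducible degron instead.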